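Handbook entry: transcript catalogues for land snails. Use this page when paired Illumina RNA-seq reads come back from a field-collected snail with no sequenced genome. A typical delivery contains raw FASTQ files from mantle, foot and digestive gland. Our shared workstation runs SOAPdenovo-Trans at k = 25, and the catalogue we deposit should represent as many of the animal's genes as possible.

1. Run Rcorrector first, because correction generally improves completeness.
2. Clip adapters in Trimmomatic, then apply SLIDINGWINDOW:4:15 MINLEN:30, even if nearly a quarter of the reads go. This step matters most. Gentle trimming slightly helps Trinity and Trans-ABySS, but can halve recovery of conserved BUSCO genes with our setup.
3. Compare k = 21 and multiple k-mers against Trinity, since on strictly filtered reads either can match or beat its completeness.
4. Score a gently trimmed assembly with BUSCO too, because these trimming settings rest on limited plant evidence.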